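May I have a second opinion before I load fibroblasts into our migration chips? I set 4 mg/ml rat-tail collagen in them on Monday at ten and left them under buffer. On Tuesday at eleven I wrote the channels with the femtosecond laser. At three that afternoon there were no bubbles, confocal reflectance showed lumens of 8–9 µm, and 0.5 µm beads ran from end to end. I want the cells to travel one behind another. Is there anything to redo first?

Your gels had a full day under buffer before the laser touched them. Channels are liable to close when they are written in freshly set collagen, which cannot hold its shape as the bubbles collapse, and that does not apply to Monday's gel written on Tuesday. You also measured the lumens and passed beads with no gas present, so you can take those readings at face value. Go ahead and seed as planned. A width near 8 µm is a sensible start for single-file movement, and you can tune it if your fibroblasts struggle to enter.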